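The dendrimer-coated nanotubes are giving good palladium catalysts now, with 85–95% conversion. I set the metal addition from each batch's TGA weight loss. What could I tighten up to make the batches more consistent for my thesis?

The best improvement is probably to base the palladium addition on a corrected dendrimer content, then measure how much metal each batch actually retains. Your conversions are already reasonably consistent, and some of that spread may come from the reaction test itself.

1. Establish the test's scatter first. Run one batch three times with an internal standard. If that also spans 85 to 95%, work on weighing, stirring and sampling before changing the synthesis.

2. Standardise the TGA. Use about 5 mg under nitrogen, hold at 100 °C for 30 minutes, and heat at 10 °C/min, always reading the same temperature interval. Correct for the uncoated tubes from the same lot, and run neat dendrimer to allow for char. Otherwise, water and surface groups get counted as coating. In air or oxygen, oxidised tubes may also burn early alongside an amine-rich coating, which the uncoated run cannot correct. Check whether this affects your dendrimer by CHN analysis before adding metal: dendrimer wt% = 100 × (N_coated − N_tubes)/(N_dendrimer − N_tubes), where N is nitrogen wt%. If TGA reads much higher, keep your successful palladium dose but recalculate the ratio from CHN.

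3. Wash to a fixed endpoint, such as no amine detectable in the filtrate. Free dendrimer inflates both the weight loss and the nitrogen content, and can carry palladium away.

4. Fix the metal loading conditions. Keep the palladium to nitrogen ratio, pH, complexation time, temperature, and reductant excess and addition rate constant. If you use borohydride, make the solution immediately beforehand.

5. Measure palladium by ICP-OES after acid digestion, and dose reactions at equal mol% palladium. Atomic absorption also works. Analysing the loading filtrate and washes gives a useful estimate by difference if digestion is difficult.

6. Compare batches at 20 to 40% conversion or by initial rate, since high conversions hide differences in activity. If rates differ at equal palladium, check particle sizes by TEM, counting at least 100 particles across several regions.

For the thesis, three independent batches with mean and standard deviation for coating, palladium content and rate would make a convincing case. If you can, make them from one large lot of tubes, and keep some of a good batch under inert gas as a reference for later tests.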